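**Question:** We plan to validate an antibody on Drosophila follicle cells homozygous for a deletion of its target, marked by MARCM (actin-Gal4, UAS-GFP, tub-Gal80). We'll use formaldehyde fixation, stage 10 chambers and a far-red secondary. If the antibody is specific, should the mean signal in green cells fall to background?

**Best answer:** You're averaging over whatever one marker selects, and any other population sharing it contributes its own properties. Sorting heart-lining cells by general endothelial markers, for instance, also collects vessel cells, whose genes then inflate the profile.

Any green cells that retain your gene will likewise hold the mean above background, making a good antibody look nonspecific. Limited observations show such cells from stage 6 onward, probably because actin-Gal4 overwhelms Gal80.

Use earlier chambers if they express the target. Otherwise, identify clones by loss of ubiquitin-driven nuclear GFP. Injury can erase both GFP and some antigens, falsely vindicating an antibody, so dissect gently with needles and fix before pipetting. Look for twin spots, and check for blank patches in identically handled ovaries lacking FLP.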